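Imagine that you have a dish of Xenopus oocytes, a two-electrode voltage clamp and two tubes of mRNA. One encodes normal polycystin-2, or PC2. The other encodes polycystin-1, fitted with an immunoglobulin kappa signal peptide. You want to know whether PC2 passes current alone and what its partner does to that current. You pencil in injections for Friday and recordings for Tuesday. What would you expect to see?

On Tuesday, your PC2 oocytes will look like controls, and you may decide that the channel doesn't work. But it does. Wild-type PC2 is undetectable at days 3–5 and measurable at day 7. We don't know why it takes so long, but waiting is the most important thing you will do.

Now, someone will suggest F604P, a gain-of-function mutant that is open by day 5. Consider what that does to your question. Add polycystin-1 to wild type, and current and surface expression roughly double, with less outward rectification. Add it to the mutant, and you get less inward current, more rectification and no change in surface expression. You would tell the opposite story. The mutation probably explains this, although the mutant is used at one third of the dose, so protein load or subunit ratio may matter too.

Here is the procedure. Deliver 90 ng of wild-type mRNA to each oocyte, say 50 nL at 1.8 µg/µL, with or without polycystin-1. Inject extras, and give another group water. In a further group, combine wild-type mRNA one to one with D643K, a dominant-negative pore mutant that suppresses PC2 and leaves background alone. Shake them all continuously for seven days. ND96 with antibiotic at 16–18 °C is a conventional place to start.

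Bathe the cells in buffered 100 mM NaCl, adding no calcium. Hold at −50 mV, step from −100 to +100 mV in 20 mV increments, and measure at the end of each 400 ms step.

How do you recognize PC2? Its current exceeds that of equally old water controls, and D643K suppresses it. If it resists, suspect leak or the oocyte's own channels. You should also see slight outward rectification and current that lasts through depolarization while the much smaller background fades. In 100 mM KCl, inward current grows and the curve straightens.

So cross out Tuesday, and record your wild-type channel the following Friday.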